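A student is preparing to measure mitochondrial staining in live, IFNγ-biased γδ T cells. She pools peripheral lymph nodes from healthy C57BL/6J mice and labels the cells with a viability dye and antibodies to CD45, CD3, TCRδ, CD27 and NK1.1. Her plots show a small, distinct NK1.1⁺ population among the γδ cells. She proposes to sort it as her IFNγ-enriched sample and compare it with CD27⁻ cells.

**1. Which detail decides whether her reading of NK1.1 is sound?**

The mice are C57BL/6J, the background in which NK1.1 is preferentially expressed by CD27⁺, IFNγ-biased γδ cells. Trouble arises when that convention is carried into FVB/n. In the lymph nodes and lungs of that strain, NK1.1 is higher on CD27⁻, IL-17-biased cells, most notably lung Vγ6⁺ cells, and one should sort by CD27 without insisting on NK1.1. That cause of error is absent from her experiment, so she can proceed with the standard interpretation.

**2. How should she carry out the sort?**

She should first pool enough nodes to allow for the rarity of her target, then filter the suspension and keep it cold. At the instrument, she selects lymphocytes by scatter, removes doublets and dead cells, and gates events positive for CD45, CD3 and TCRδ. Fluorescence-minus-one controls establish where NK1.1 and CD27 positivity begin. She then displays the two markers together and collects the NK1.1⁺ population, which should lie mainly on the CD27⁺ side. CD27⁻ cells outside that gate go into a second tube. Finally, she reanalyzes a few cells from each tube for sorting accuracy and applies the mitochondrial dye to both samples under identical conditions.

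**3. What may she claim about the cells, and how can she confirm it?**

She may describe them as NK1.1⁺ γδ T cells enriched for IFNγ producers. She should not claim that every one makes IFNγ, or that she has captured all the producers, because some lie outside her gate. For ordinary confirmation, she can expose a reserved portion of each sample to PMA, ionomycin and brefeldin A for three hours, then fix, permeabilize and stain for IFNγ and IL-17A. She should expect the NK1.1⁺ sample to lean toward IFNγ and the comparison sample toward IL-17A.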